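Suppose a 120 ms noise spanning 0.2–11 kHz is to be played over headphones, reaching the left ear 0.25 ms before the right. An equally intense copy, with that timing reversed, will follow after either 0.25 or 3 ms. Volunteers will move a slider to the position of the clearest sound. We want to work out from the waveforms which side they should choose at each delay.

Start with the arrival times. Call the delay D and the magnitude of the interaural time difference (ITD) T. The left ear receives s(t)+s(t−D−T), and the right receives s(t−T)+s(t−D).

Adding copies separated by τ multiplies the amplitude at frequency f by |1+exp(−i2πfτ)|, or 2|cos(πfτ)|. The left gain is therefore 2|cos(πf(D+T))| and the right gain is 2|cos(πf(D−T))|.

At D = T = 0.25 ms, the right gain is always 2, which the left can never exceed. Listeners report the lagging side here, likely because of this consistent level advantage.

At 3 ms, the formulas favor the right by about 4 dB at 400 Hz but the left by about 7 dB at 600 Hz. A prediction from one band would depend on which we happened to choose. Unweighted ITDs during the overlap are no help, since they center near zero, yet the overlap itself draws listeners toward the lead.

The next step is assumed: listeners give extra weight to ITDs while a band's envelope rises. This is likely, although adaptation or delayed inhibition could also produce the bias. It leads to the following calculation.

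1. Pass each ear's summed signal through 64 gammatone filters covering 0.2–1.5 kHz.
2. Obtain Hilbert envelopes and phases, and divide the interaural phase difference by 2πf for instantaneous ITD.
3. Differentiate each envelope. For each band and ear, subtract the derivative's mean during the overlap and divide by its standard deviation there, giving z.
4. Convert z to 1/(1+exp(−z)) and multiply the left and right values, so shared rises count most.
5. Build ITD histograms over the overlap with these weights, averaging across bands and 100 noise tokens.

Read the shift and skew as the direction of the bias, without converting them into a slider position. Predict right at 0.25 ms and mostly left at 3 ms.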